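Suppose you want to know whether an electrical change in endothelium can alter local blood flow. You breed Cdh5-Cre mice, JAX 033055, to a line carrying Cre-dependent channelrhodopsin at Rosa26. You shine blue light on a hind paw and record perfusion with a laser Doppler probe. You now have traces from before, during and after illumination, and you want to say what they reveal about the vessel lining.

Repeat the experiment with Tie2-Cre, JAX 008863, which spares dorsal root ganglion neurons, and confirm working endothelial channels in both lines. Your original driver also recombines nearly all lumbar dorsal root and nodose neurons, probably through fleeting embryonic expression, while sparing sympathetic stellate neurons. Light could therefore excite sensory endings, which themselves release vasodilators. A response found only with Cdh5-Cre implicates those nerves, though endothelium may contribute. The evidence comes from one Rosa26 allele, so stain your own ganglia for NeuN and count the neurons carrying the channel.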